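Dear colleague,

Two nucleotides separate certain RNA cuts from where sequencing puts them in Bacillus subtilis lacking RNase J1. The method captures only ends with a single phosphate, and these ends qualify only after something unidentified trims them. A tool that sees just the processed molecule can thus give a false account of the original. That brings me to your plan.

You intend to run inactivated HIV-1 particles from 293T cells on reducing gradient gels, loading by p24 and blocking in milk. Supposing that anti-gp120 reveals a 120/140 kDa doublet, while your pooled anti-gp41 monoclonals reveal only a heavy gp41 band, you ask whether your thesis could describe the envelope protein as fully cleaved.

You too would be judging the starting molecule with a tool proven only on its product, and whatever it cannot recognise will look absent. Read free gp41 for the trimmed RNA, and uncleaved gp160 for the original end. The likeness stops short of mechanism, since we don't know why anti-gp41 pools can miss gp160. But they can, and gp160 can run at 140 kDa, so you might count all your precursor as product.

You could claim only that some Env is cleaved, with the upper band probably precursor. Check your strain for the membrane-proximal epitope of 2F5, then blot with it at 2 µg/ml, including gp160 and Env-free controls. Also digest fully with PNGase F and probe for gp120. If 2F5 marks only the upper band, even faintly, and digestion leaves products near 60 and 90 kDa, write "a mixture of cleaved and uncleaved Env".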